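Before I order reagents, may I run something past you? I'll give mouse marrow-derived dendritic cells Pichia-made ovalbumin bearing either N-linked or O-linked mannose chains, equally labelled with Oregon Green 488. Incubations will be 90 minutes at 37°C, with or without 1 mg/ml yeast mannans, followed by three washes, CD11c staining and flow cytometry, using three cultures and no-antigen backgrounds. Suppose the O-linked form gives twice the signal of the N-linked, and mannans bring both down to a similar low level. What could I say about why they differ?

You could say that the O-linked form accumulates about twice as well because it is captured more effectively through mannan-sensitive, mannose-binding receptors.

I get there from where the difference sits. The labelling is matched, so twice the background-subtracted signal means roughly twice the cell-associated protein. With mannans present, both forms fall to the same floor, so the extra O-linked signal belongs to the blockable component. The remainder is probably largely fluid-phase uptake.

I do ask myself whether that much mannan could simply be shutting down endocytosis. It would have to injure the cells or substantially alter the medium. But 1 mg/ml is an ordinary competing dose, and for a polymer of tens of kilodaltons it is only roughly tens of micromolar, with negligible effect on osmolarity or viscosity over 90 minutes. Besides, bulk fluid uptake would bring in two equally concentrated proteins at about the same rate, so it wouldn't explain the original gap. Competition is the sensible reading.

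As for why O-linked chains do better, my guess is that short chains clustered on neighbouring serines and threonines present many terminal mannoses close together, giving stronger multivalent binding. That part remains a hypothesis, since the forms may also differ in total mannose or linkage. The mannose receptor, CD206, is a good candidate, although mannans block several lectins and won't single it out. I'd go ahead and order the reagents.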